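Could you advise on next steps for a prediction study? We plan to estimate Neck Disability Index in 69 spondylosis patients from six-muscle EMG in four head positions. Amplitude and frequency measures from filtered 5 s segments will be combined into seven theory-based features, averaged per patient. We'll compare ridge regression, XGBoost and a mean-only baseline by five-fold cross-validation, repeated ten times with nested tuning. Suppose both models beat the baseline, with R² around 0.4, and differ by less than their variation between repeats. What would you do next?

From a neck muscle's perspective, each position brings a burst of recruitment, a steady hold and then partial recovery. If holds are long or rests brief, fatigue can lower its firing spectrum and raise its amplitude before the next segment is taken. Supporting the head is usually a light load, however, so a 5 s segment should largely reflect postural activity. Under a consistent protocol, earlier fatigue or guarding in more disabled patients is legitimate predictive information.

Compressing that activity into seven theory-based features could discard something useful. To change the decision, the lost information would have to outweigh the instability of searching dozens of correlated measures with only about 55 patients per training fold. That is unlikely, and any omission would limit performance without undermining the R² already obtained. Features fixed in advance, one row per patient and nested tuning also close the main routes for leakage.

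The similar scores give no evidence that XGBoost's flexibility helps at this sample size, although they do not prove that the relationship is linear. Because the repeats reuse the same 69 people, their spread understates the uncertainty about new patients.

The sensible next step is to accept that the features carry moderate predictive information and choose ridge regression for its simplicity and stability. It should be refitted on all 69 patients, frozen together with the recording protocol, and tested in an independent cohort, reporting calibration and error in Neck Disability Index points. An R² of 0.4 means a root-mean-square error roughly 23% below the baseline's, which justifies that validation more than further model or feature searching.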